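A sugar chemist would assume that an enzyme sold to remove terminal galactose will remove it from any chain with the advertised linkage. Yet zebrafish egg chains capped with galactose on galactose resist the bovine testis enzyme, and are scored as lacking that sugar while ordinary controls digest well.

Fly geneticists meet something similar. A standard antibody recognises the germ cell protein Vasa from only one of two parental species, so hybrid ovary regions displaying only the other version look empty. Both tests miss part of the class that they are trusted to report.

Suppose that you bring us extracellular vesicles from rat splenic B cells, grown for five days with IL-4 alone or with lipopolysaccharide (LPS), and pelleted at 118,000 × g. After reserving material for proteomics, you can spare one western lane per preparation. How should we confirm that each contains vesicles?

One lane makes one marker answer for differently produced samples, and any sample short of that marker will look empty. Here a tetraspanin, a vesicle membrane protein, stands where the enzyme or Vasa antibody stood, and you could discard a whole treatment group. Unlike those cases, the trouble needn't be a variant target, so another antibody against the same protein may not help.

In seven-day mouse splenic cultures, IL-4 alone gives reliably detectable CD9, but not CD81 or CD63. CD81 is strong with LPS, and CD63 with both stimuli, for unknown reasons. CD9 is therefore our first candidate, but rats need checking. Grow a pilot under each stimulus, and blot all three markers with rat-reactive antibodies at 10 µg per non-reducing lane, beside processed cell-free medium. Choose one that is clearly above that control in both groups.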